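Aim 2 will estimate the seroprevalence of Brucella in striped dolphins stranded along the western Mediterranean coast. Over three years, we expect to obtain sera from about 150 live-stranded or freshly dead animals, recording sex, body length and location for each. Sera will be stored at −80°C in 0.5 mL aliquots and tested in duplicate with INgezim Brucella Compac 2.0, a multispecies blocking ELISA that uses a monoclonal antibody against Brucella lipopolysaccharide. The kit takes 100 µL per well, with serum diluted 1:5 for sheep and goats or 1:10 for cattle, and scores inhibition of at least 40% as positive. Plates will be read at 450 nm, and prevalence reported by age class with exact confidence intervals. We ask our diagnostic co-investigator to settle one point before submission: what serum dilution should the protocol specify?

It is tempting to copy the cattle dilution, since a blocking ELISA needs no species-specific conjugate. Dolphin antibodies only have to obstruct the monoclonal, and Brucella ceti carries smooth lipopolysaccharide, so I see no reason to reject the kit. Volume doesn't decide it either, as duplicates at 1:5 use only 40 µL.

What does not automatically transfer is the pairing of dilution and cutoff. Inhibition depends on antibody concentration, affinity and serum background, and the kit already needs different dilutions among ruminants. Nothing you have given establishes either for dolphins. Choosing 1:5 for sensitivity risks nonspecific blocking, particularly with haemolysed postmortem sera, while 1:10 or higher could lose weak positives. Either error would bias prevalence, and exact confidence intervals would not reveal it.

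Could you simply run the survey at both dilutions? That would show disagreement, but not which result was right. For that you need sera whose status is known independently, and a small titration would take only a few plates.

I would therefore specify a dilution established in dolphin sera, with this wording: “Before survey testing, reference sera will be titrated in twofold steps from 1:5 to 1:80. Positives will come from dolphins with infection confirmed by culture or PCR, and negatives from dolphins with no bacteriological, pathological or independent serological evidence of infection, including postmortem samples in both groups. The dilution that best separates the groups will be fixed for all survey sera, and the 40% cutoff verified at that dilution.” I am confident in this procedure, but cannot tell you beforehand which dilution it will select.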